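When an outcome needs only part of the activity available, a great deal can break before anyone notices.

Take the bacterial two-hybrid assay, in which colonies change colour when two proteins bind. Mutants that bind poorly can give normal colour while anchored in the membrane, possibly because crowding or bridging partners keep the reporter saturated. Remove the anchor, and defects appear.

Or take the carrier Pex7, which ferries proteins into yeast peroxisomes. Cells have roughly ten times what they need, so a transport mutant can deliver its cargo normally. Reduce the carrier to a level that still serves wild type, and the mutant fails.

In each case, a comfortable margin appears to cover a real fault. Now try a new problem.

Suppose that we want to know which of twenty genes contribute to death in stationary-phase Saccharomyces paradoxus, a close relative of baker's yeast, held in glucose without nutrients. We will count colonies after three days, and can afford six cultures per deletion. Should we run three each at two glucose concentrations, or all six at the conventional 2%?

Six replicates sound attractive, but they all sample one strong input, and precision cannot recover a difference that the ceiling has removed. Death is our colony colour, and spare glucose our spare carrier. A deletion could cripple one route to death and still be pronounced irrelevant.

In baker's yeast, killing plateaus near 10 mM, and 2%, which is 110 mM, can conceal a thousandfold rescue. The excess may bypass individual pathways, though that is unproven. For this relative, masking is only a suspicion, and checking it needs no protein engineering. Choose two concentrations. First titrate wild type from 0 to 110 mM, then test the deletions at the lowest fully killing dose and at 2%. Compare protection between those doses before calling any gene dispensable.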